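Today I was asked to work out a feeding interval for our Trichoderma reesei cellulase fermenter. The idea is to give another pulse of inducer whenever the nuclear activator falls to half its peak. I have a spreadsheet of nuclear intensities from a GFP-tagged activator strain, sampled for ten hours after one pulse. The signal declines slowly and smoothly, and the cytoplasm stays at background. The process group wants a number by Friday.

My interval depends on when the intact activator halves, and this spreadsheet cannot tell me that. GFP can survive its partner's destruction and apparently stays in this fungus's nuclei. Fitting the glow could therefore make me feed too late, by an unknown margin.

I will request another pulse, with biomass frozen at every imaging time and extracted cold with protease inhibitors. I need an anti-GFP Western blot, about 20 µg per lane, spanning the fusion down to free GFP at 27 kDa. Untagged cells, a small GFP-only load and a stable fusion will control for background, band identity and extraction damage.

I will divide each unsaturated full-length signal by its lane's total GFP-specific signal. If that proportion stays high, I can use the spreadsheet. If it falls, I will take the halving time from the loading-normalized full-length band in nuclear fractions, then compare it with cellulase transcripts.

If Friday comes first, I will report that the interval is undetermined, since the activator may disappear well before the fluorescence does.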